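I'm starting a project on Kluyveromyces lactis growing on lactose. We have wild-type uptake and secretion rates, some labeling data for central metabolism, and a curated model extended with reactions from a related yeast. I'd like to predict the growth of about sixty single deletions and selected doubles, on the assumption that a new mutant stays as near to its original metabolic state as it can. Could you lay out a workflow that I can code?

Use Minimization of Metabolites Balance, which defines nearness through metabolite turnover. The customary choice, MOMA, sums absolute or squared flux changes. But an equation multiplied by θ carries its old flux divided by θ, so the curators' writing habits determine which detours look cheap and sometimes which mutants die. Discrepancies build up in doubles. Turnover multiplies coefficient by flux, eliminating θ.

1. Fit a wild-type distribution w, using the labeling data as well as exchange rates.
2. Replace each reversible reaction with two nonnegative ones, in both w and the stoichiometric matrix S.
3. Write tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all intracellular metabolites. Retain ATP, NADH and other cofactors, since they help constrain the answer.
4. For each mutant, require Sv = 0, the usual bounds, and no flux through lost reactions.
5. Add nonnegative variables pₘ and nₘ satisfying tₘ(v) − pₘ + nₘ = tₘ(w), and minimize Σₘ(pₘ + nₘ).
6. Lock that value and minimize Σ|vᵢ − wᵢ|/|wᵢ|, skipping terms with wᵢ = 0. This serves only to settle ties, as it overlooks new routes and flux magnitudes. The resulting biomass flux is your prediction.

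Then make four checks.

- Multiply several equations by 50, dividing their bounds and reference fluxes by 50. Neither growth nor the optimal distance should move.
- Inspect split reactions for flow in both directions, which creates spurious turnover. Prohibit it with binary variables if needed.
- Push growth to its minimum and maximum at the locked distance, and report a range if they differ.
- Rerun from other references that fit equally well. A sizable minority of predictions may shift.

Evidence for biological accuracy is narrow, so grow a few mutants early on. For the doubles, also run growth-maximizing flux balance analysis. Turnover may find more interactions, with a larger share of false alarms, and you should expect both approaches to miss most real ones.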